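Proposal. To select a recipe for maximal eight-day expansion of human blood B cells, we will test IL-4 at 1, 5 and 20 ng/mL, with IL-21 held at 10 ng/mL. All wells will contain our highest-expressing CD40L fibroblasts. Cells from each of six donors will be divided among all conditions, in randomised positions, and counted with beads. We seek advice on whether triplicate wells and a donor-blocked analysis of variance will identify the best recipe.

Review. Many reviewers would query donor variation, but each donor supplies every condition, so your blocking deals with it. My concern is that one ingredient is always present while its partner is fixed at an extreme. Such a design cannot detect a penalty already paid at the lowest dose, or show whether that penalty depends on the partner. Replication cannot supply the missing comparisons.

In your design IL-4 never falls to zero and CD40L is always high. All three arms could therefore be depressed. Similar counts would suggest that IL-4 is harmless, and any winner might merely be the best of three poor recipes.

In feeder cultures with IL-21, IL-4 can already reduce survival and yield at your lowest dose, and high CD40L increases the harm. The mechanism is uncertain and the evidence comes from one pair of clones, so test yours. Cross zero and 1 ng/mL IL-4 with low and high expression, at 1,000 and 4,000 feeders per 1,000 B cells, keeping your donors and triplicates. Code the levels as −1 and +1, and fit live counts and viability with interactions. A negative IL-4-by-expression term would indicate antagonism. Plentiful low expressers should be the better first-week option if a later aim requires IL-4 for IgE. For the present aim, make 10 ng/mL IL-21 without IL-4 your default.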